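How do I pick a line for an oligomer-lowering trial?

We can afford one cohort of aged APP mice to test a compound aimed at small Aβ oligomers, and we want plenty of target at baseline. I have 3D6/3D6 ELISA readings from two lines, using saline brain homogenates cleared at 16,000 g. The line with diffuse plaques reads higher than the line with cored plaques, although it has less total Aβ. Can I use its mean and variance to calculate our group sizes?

**Best answer:** Hold off, because those readings may point to the wrong line. At 16,000 g, dense cores mostly sediment, whereas fragments of diffuse plaques probably stay suspended and add signal. Your leading line could actually have fewer small oligomers.

Split each supernatant, spin one part at 100,000 g and assay both in dilution series. From the concentrations, calculate the sedimentable share as 1 − C100/C16. The ranking may reverse. Evidence for this is limited, so let your own pilot decide. Choose the line and calculate group sizes from C100, which better reflects your target.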